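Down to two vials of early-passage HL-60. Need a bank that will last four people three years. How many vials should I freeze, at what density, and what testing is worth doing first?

I'd make a master bank of 20 vials and a working bank of about 100, at 5 × 10^6 cells in 1 mL each. Four people thawing every two months will use 72 vials in three years, leaving a margin for failures. You can make the working bank in two batches of 50, each from one master vial.

Thaw one original and keep the other untouched. Grow it without antibiotics in its established medium, usually IMDM with 20% FBS or RPMI with 10 to 20%. Keep the cells between about 2 × 10^5 and 8 × 10^5/mL, since overgrowth and long culture can erode differentiation. Slow recovery during the first week is common.

Before freezing the master, test for mycoplasma and send a sample for STR profiling. If you study differentiation, also check CD11b after five days with 1 µM ATRA or 1.25% DMSO, adding a burst assay if you rely on it. Record doubling time as a baseline. If results are slow, freeze on schedule and quarantine the vials. If identity or mycoplasma testing fails, try the second original separately or buy authenticated stock.

The master needs 1 × 10^8 cells, or about 125 mL at 8 × 10^5/mL, and each working batch needs about 315 mL. Harvest in log phase at over 90% viability and resuspend in cold 90% FBS with 10% DMSO. Aliquot promptly, cool at about 1°C per minute to -80°C, and transfer to vapor-phase nitrogen the next day. Check beforehand that you have enough freezing containers.

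After a week, thaw one vial per batch to confirm recovery, mycoplasma status and differentiation, spinning out the DMSO because it is an inducer. Split the master between two tanks, and have everyone discard cultures after six to eight weeks. It is also worth reserving a tested serum lot, since a serum change can shift differentiation even with a perfect bank.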